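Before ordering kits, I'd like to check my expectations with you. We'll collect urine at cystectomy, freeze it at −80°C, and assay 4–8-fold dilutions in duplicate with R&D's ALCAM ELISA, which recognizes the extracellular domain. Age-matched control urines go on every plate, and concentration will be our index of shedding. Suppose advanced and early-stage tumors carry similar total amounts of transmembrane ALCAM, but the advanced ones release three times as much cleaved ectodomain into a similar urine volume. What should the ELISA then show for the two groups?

Cleavage releases the part of ALCAM that the antibodies recognize, while transmembrane protein that stays in the tumor never reaches the well. With similar urine volumes, three times the release therefore gives three times the concentration of tumor-derived ectodomain. The question is whether anything else distorts that ratio.

Native ectodomain in urine may be recovered differently from recombinant standard in buffer. A shared proportional error cancels between groups, however, and dilution by 4–8-fold reduces differences in pH and salt. Erasing the effect would require recovery in advanced cases to fall to a third of that in early cases, which is implausible. Agreement between the fourfold and eightfold dilutions would provide a check.

An additive background does not cancel. The assay can also count ALCAM from normal tissue and full-length protein on vesicles or exfoliated cells. If the early tumor's ectodomain contributes one unit and the shared background is B, the ratio becomes (3 + B)/(1 + B). A background of a quarter unit gives 2.6, and even one equal to the early tumor's signal leaves a twofold difference. Hiding the effect would take a background several times larger. That is unlikely in clarified urine bathing a shedding tumor, because most membrane-bound protein stays in the tissue or pellets with the cells. Samples should therefore be spun before freezing, which would otherwise rupture those cells. Control urines will estimate the normal background, and ultracentrifuging a few patient samples would size the vesicle contribution.

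The ELISA should show clearly higher urinary ALCAM in the advanced group, approaching three times the early-stage concentration after correction for dilution, with any shared background pulling the ratio somewhat below three. Similar amounts of transmembrane ALCAM in the tumors will not equalize the readings, and concentration is a reasonable index of shedding under these assumptions.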